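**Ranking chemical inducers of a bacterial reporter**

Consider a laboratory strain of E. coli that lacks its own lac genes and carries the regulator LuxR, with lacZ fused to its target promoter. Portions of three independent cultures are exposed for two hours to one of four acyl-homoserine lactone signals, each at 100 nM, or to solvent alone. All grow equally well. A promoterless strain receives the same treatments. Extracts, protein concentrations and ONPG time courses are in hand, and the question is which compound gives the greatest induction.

Before comparing chemicals through an enzyme reporter, consider whether they could act on the enzyme itself. Oxidants such as peroxides and redox-cycling quinones can lower β-galactosidase activity by differing amounts, unnoticed by growth, solvent or promoterless controls. They are best compared by mRNA, with activity accepted only after tests on preformed enzyme and an unregulated fusion.

The compounds in this example are nonoxidizing signal molecules supplied at nanomolar concentration. That source of error is absent, and the conventional ratio is appropriate.

1. Plot absorbance at 420 nm against time for each reaction. Take the slope of the linear portion and subtract the slope of the reagent blank. Dilute and repeat any sample that develops color too quickly to measure.
2. Divide the slope by the mass of protein in the reaction to obtain specific activity. Keep the reaction volume, temperature and optical path length the same throughout.
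3. Subtract the specific activity of the promoterless strain given the matching treatment.
4. Within each independent culture, calculate fold induction = corrected activity with signal / corrected activity with solvent. If the solvent value is barely above background, report the corrected activities themselves, because a denominator near zero makes the ratio unstable.
5. Summarize each compound by the geometric mean of its three ratios, and show the individual values. Repeated readings of one extract count as a single replicate.
6. Compare the compounds on log-transformed values, treating the starting culture as a block and allowing for multiple comparisons. Rank them, noting any pairs that the data cannot distinguish.

Because LacZ is stable, the measurement reflects enzyme accumulated during the exposure together with any present beforehand. State the concentration and exposure time alongside the ranking, since the order may change at other doses. Under the stated conditions, the compound with the highest ratio is the strongest inducer.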